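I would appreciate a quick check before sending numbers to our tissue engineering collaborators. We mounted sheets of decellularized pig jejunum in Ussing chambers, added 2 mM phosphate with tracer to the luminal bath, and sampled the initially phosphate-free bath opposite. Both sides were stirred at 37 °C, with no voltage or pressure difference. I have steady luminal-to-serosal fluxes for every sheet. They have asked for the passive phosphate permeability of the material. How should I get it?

Most people would start by dividing flux by donor concentration, and here that is correct. The calculation becomes misleading in living intestine, where saturated carriers can still account for much of the phosphate absorbed at 2 mM. There you would reverse the gradient and look for equal fluxes before calling the movement passive. Your sheets are decellularized, so no cells remain to drive transport. Go ahead with P = J/C. Dividing flux in nmol/cm²/s by 2,000 nmol/cm³ gives cm/s, and you can send the mean and spread across sheets.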